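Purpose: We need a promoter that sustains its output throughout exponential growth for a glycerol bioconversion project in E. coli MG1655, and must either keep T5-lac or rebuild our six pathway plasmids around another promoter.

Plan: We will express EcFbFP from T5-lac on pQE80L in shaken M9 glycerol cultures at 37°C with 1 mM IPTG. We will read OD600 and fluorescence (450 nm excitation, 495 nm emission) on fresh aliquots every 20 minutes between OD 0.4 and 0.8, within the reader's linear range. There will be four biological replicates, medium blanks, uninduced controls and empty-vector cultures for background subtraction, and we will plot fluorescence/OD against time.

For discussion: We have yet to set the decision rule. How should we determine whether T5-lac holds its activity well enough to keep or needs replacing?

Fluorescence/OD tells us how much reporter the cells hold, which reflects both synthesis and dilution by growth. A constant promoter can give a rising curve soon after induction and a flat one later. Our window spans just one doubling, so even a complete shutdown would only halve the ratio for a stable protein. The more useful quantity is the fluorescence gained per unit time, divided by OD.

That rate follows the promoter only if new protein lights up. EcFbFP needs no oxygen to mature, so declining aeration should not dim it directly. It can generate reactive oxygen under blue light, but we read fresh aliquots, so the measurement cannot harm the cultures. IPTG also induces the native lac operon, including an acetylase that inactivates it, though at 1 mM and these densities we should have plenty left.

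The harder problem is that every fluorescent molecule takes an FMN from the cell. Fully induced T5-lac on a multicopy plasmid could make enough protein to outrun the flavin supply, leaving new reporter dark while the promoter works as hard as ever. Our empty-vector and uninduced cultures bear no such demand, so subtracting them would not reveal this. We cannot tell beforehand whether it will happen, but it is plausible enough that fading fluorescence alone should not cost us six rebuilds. There is also the question of whether the reporter lasts. Our rate calculation assumes a stable protein, and we have not established that for EcFbFP in these cells. Degradation would count as lost synthesis, whether we measured fluorescence or a band on a gel. Since the decision concerns the promoter, the transcript is a better guide, because it bypasses both flavin supply and protein turnover.

We should run the cultures as planned and preserve samples for RNA at about OD 0.4, 0.6 and 0.8. If fluorescence production holds across the window, we keep T5-lac. If it falls or is borderline, we measure reporter mRNA in those samples by RT-qPCR against stable reference genes, with a control lacking reverse transcriptase to reveal any plasmid DNA.

A steady transcript means that we keep the promoter despite the fading signal. We rebuild only if the transcript also drops across the replicates by more than the project can tolerate, say a third, while growth is still exponential.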